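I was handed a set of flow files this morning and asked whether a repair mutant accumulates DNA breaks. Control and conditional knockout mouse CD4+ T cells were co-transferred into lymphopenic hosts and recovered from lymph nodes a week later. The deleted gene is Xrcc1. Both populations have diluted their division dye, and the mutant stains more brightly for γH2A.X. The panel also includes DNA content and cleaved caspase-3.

Is there any reason to distrust the ordinary reading? I would worry with an Apex1 deletion. Dividing T cells are normally bright, and losing the enzyme that cuts abasic sites can make them dimmer while lesions build up, probably through some mix of fewer incisions, less cycling and cell death. Labs disagree on that pattern, so it needs checking wherever that knockout is used.

These cells lack Xrcc1, however, which helps finish repair after the backbone has been cut. Apex1 is still there to make incisions, and the cells are dividing. Unsealed breaks can meet replication forks and raise γH2A.X, so the usual interpretation fits.

I'll gate on live, caspase-negative single cells, since apoptotic fragmentation can also produce staining. Then I'll divide mutant median intensity by control median intensity for each host, and repeat at matched division number and DNA content. If the ratios stay above one, I'll report increased damage signaling consistent with persistent breaks, and suggest an alkaline comet assay to measure those breaks directly.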